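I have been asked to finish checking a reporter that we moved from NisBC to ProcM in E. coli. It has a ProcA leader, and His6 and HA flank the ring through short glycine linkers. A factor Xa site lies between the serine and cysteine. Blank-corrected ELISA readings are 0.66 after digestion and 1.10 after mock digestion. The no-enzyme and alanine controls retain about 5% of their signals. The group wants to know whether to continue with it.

A change of synthetase makes me check the tags, because they are part of the substrate, and acidic FLAG beside a ring can work with NisBC yet fail with ProcM. This construct already uses HA and His6 with uncharged linkers, so that concern does not apply. I can read the assay as usual. Resistance is 100 × 0.66 / 1.10, or 60%, well above background and consistent with a thioether linking the tags. I will keep the construct and confirm the ring by fragmentation.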